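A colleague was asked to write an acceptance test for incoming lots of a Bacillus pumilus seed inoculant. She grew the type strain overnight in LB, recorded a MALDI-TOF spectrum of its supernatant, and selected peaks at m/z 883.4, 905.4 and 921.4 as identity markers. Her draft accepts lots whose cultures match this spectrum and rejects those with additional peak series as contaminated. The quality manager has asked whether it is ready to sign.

Rebuild the reference from an authenticated stock of the actual inoculant strain, with a confirmed pumilacidin producer measured beside it. The type strain can lack pumilacidin although it has the gene cluster, while an industrial strain may well make it. The draft could therefore reject a good lot for showing its own lipopeptide.

It could also accept the wrong organism. The three markers fit bacillibactin and its sodium and potassium adducts, which are common in Bacillus supernatants. Pumilacidins remain mostly on the cells she discarded.

Before signing, have the work repeated as follows.

1. Culture the inoculant strain, the producer, the type strain and a few other isolates on LB, tryptic soy and glucose–glutamate media. Take samples across roughly 8–72 hours.

2. Keep each supernatant, and make a separate cell-surface extract using 50% acetonitrile with 0.1% trifluoroacetic acid.

3. Spot both with cyano-hydroxycinnamic acid and collect positive reflector spectra spanning m/z 800–3500.

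4. Inspect the surface extracts for pumilacidins, spaced by 14 Da around 1050–1150, and for plantazolicin near 1336.5. Note bacillibactin in supernatants, but drop it as an identity marker.

5. Verify proposed markers against uninoculated medium, their +22 and +38 Da adducts, and their fragments. Give no name to anything unmatched.

6. If pumilacidin is missing, examine the producer's spectrum and check the culture's protein fingerprint. When both are satisfactory and all media, times and fractions are negative, document it as undetected under those conditions. This alone shows neither a bad extraction nor a wrong species.

The acceptance rule should then use protein fingerprinting for species identity, and require only those peptides that the inoculant strain reproducibly gives in a stated medium, time and fraction. Knowledge of variation within this species rests on few strains, so try the rule on retained good lots before using it to refuse a delivery.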